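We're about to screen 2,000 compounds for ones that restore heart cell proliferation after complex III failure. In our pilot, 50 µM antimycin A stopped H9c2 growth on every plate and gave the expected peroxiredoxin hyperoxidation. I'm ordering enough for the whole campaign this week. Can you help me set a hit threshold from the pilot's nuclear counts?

Wait on the threshold, because your new order may leave no arrest to rescue. Antimycin lots can produce similar hyperoxidation yet differ greatly in stopping H9c2 growth, even at 50 µM. Hits against your pilot material might merely counter something peculiar to it.

First test that material beside two other lots, covering two suppliers, with vehicle, cell counts and oxygen consumption. If all arrest growth while blocking respiration, buy a tested lot and derive the threshold from it. If any allows division despite lasting inhibition, rethink the screen's premise before spending the library.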